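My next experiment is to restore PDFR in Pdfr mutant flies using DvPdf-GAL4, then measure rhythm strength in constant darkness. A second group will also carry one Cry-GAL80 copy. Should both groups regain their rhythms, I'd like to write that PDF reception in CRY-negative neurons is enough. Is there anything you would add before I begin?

That sentence could credit CRY-negative neurons with a rescue supplied by the PDF-positive s-LNvs. Despite their CRY-positive reputation, those cells keep DvPdf-GAL4 activity under one Cry-GAL80 copy, whereas the fifth s-LNv and CRY-positive LNd lose it. They may or may not make enough PDFR to matter.

Your first move is to include Pdf-GAL80 as well, because it represses this driver in PDF neurons. Compare a GFP version of that genotype with no-GAL80 brains, using PDF staining and matched, non-saturating imaging. Make your claim only if rescue holds with s-LNv cell bodies and projections cleared.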